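The standard typing PCR for Listeria is meant to identify a strain's serotype from a few marker genes. Some strains have gained or lost those genes while keeping their surface antigens, so they are counted as the wrong type. Repeating the PCR repeats the mistake, and only independent evidence, such as serology, corrects it.

Immunologists meet something similar with OX40-Cre, a mouse line intended to alter T cells. It alters skin cells too, so skin disease can be attributed to the wrong tissue unless marrow transfers separate them. In each case, one label admits several populations.

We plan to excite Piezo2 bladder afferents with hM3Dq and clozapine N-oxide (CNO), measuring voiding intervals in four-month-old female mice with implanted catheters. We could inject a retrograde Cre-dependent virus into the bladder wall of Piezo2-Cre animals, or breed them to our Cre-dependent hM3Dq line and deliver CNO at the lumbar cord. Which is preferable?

Breeding would let Piezo2 alone define a bladder afferent, as the bands define a serotype, although many other neurons qualify. The virus adds an independent requirement, that the neuron project to the bladder. Here that requirement must come beforehand, because the misidentified cells can endanger the animal.

Choose the virus. Females of the cross develop dyspnea or die at doses males tolerate, probably through lung afferents. Lower doses have provided no usable window, and even 78 pmol intrathecally disturbs breathing within half an hour. Restricting expression to colonic afferents spares breathing, but the bladder version needs its own validation.

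1. Inject Piezo2-Cre mice that carry no hM3Dq allele, and allow about two months.
2. Check for labeling in bladder-innervating ganglia, and examine vagal and upper thoracic ganglia for spread.
3. Pilot 2 mg/kg CNO intraperitoneally while monitoring breathing.
4. Include males as prospective positive controls, since in the colon females may show no sensitization.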